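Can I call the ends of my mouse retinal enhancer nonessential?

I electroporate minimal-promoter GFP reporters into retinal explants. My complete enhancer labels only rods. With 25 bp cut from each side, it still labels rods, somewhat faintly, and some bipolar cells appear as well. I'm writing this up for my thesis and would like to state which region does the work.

Most people would trim, see rods and declare the ends unnecessary. However, a core that works alone can fall silent between substituted ends, because spacing and junctions differ. Your bipolar signal already suggests altered regulation.

Replace each end, separately and together, with unrelated DNA of equal length. Compare these with matching deletions and the complete enhancer, including an electroporation marker and scoring each cell type separately. Verify any silence with a second filler and independent electroporations. Nobody can promise the tests will disagree, but "nonessential" needs support from both.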